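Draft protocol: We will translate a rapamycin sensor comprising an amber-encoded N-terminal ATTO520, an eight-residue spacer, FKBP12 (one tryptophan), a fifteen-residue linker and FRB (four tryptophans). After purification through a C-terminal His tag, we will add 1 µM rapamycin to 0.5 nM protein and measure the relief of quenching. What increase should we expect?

Comments: Chains that stop at the amber codon won't contaminate the preparation, since they lack the purification tag.

The order of the parts matters more. When an effect requires contact, two chains of identical composition can behave differently, because each brings different neighbours within reach of the reporter.

Your dye sits beside the domain with only one tryptophan, so there is probably less quenching for rapamycin to relieve. Expect less than the roughly 1.5-fold increase that the reverse order gives. Adding a linker dye, as in some antibody sensors, tends to shrink the response further, possibly by introducing quenching that binding cannot undo.

Start with one dye and the tryptophan-rich domain directly after it:

1. Reorder the chain as dye tag, spacer, FRB, linker, FKBP12 and His tag.
2. Keep both flexible lengths, with ATTO520 at the N-terminus only.
3. Read after two minutes at 25 °C, alongside a solvent control, and divide the saturated signal by the ligand-free signal.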